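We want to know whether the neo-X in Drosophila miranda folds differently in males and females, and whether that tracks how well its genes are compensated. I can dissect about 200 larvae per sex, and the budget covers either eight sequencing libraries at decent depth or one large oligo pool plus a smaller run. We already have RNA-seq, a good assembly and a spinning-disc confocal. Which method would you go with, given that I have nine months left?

I would choose Hi-C, with four biological replicates per sex. Relating folding to compensation needs many regions, and a new Oligopaint workflow could consume much of your nine months while resolving small domains poorly on a spinning disc.

1. Use one tissue, ideally third instar brains, with about 40 per replicate and the remainder for a pilot. Avoid polytene tissue and process the sexes together.
2. Use low-input in situ Hi-C with DpnII or a kit. Check complexity by shallow sequencing, then aim for 100 to 150 million pairs per library and analyse at 10 to 25 kb.
3. Map both sexes to the same reference, including the neo-Y, and retain unambiguous pairs. Neo-Y reads can masquerade as neo-X, so simulate reads to identify and mask the affected bins.
4. Account for homolog pairing. The female neo-Xs pair, while an unpaired male copy is probably more flexible and may show shallower decay even without compensation. Downsampling won't remove that folding difference. Use each sample's own expected curve per arm, with the autosomes as a baseline and XL and XR as fully compensated references that also lack a partner in males. If you want to interpret the slope itself, simulate the arm with and without pairing, keeping chromatin states fixed.
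5. Test whether local sex differences in insulation and observed/expected contacts track compensation within the neo-X, adjusting for expression, repeats and mappability. Use block permutations because neighbouring bins are correlated. A similar shift in decay across compensated, uncompensated and silent regions points towards pairing.

Allow two months for the pilot, two for libraries and sequencing, and three for analysis, leaving two spare. Meanwhile, recompute compensation from neo-X-specific RNA-seq reads, since neo-Y transcripts can make a gene look compensated.

The oligo pool is better if your main claim must concern physical compaction of individual chromosomes, because you can compare male copies with visibly unpaired female ones. It is also the fallback if the pilot library has poor complexity, so hold the sequencing money until you have that result.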